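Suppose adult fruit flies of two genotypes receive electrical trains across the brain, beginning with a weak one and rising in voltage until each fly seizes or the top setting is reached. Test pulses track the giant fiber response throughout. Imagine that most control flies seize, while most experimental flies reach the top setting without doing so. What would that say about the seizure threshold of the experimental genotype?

The usual reading puts each non-responder's threshold above the top voltage, but that assumes testing leaves the threshold unchanged.

Follow the assumption through. If a fly has a fixed threshold T, it seizes by the top voltage V whenever T ≤ V. The expected fraction seizing is then P(T ≤ V), wherever the series begins. Two ladders with the same top should agree.

They do not always agree. With pan-neuronal AP-2µ knockdown, few flies seize on a 5–30 V ladder and most seize on a 20–30 V ladder, while some other genotypes barely differ. The schedule is the likely cause, though an unproven one. Starting low adds weak trains, time mounted and monitoring pulses together.

The supposed result therefore shows only that fewer flies seize on that schedule. Before calling them resistant, randomly divide fresh flies and matched controls between low and high starts in the same sessions. Compare the fractions seizing by the shared top voltage. If the high start gives more, report schedule dependence and assign no high thresholds to the low-start non-responders.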